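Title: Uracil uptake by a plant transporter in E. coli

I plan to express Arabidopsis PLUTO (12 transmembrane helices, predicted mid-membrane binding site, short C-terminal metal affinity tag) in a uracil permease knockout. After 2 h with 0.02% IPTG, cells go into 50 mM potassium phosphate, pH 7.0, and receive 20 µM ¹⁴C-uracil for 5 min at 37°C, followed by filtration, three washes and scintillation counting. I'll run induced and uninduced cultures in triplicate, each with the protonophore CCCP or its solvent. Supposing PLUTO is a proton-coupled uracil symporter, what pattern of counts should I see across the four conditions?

I start with what a bacterial filtration assay relies on: a carrier inserted in the inner membrane, a suitable driving force and label that stays inside during washing. A plant protein may insert inefficiently, but PLUTO needs only enough working copies to exceed a low knockout background. At pH 7.0 the pH gradient is modest, yet the membrane potential also drives proton symport, and endogenous reserves should sustain it in freshly harvested cells for five minutes.

Could the tag spoil folding or movement? It would have to remove most of the activity to change the pattern. A short terminal extension, away from a mid-membrane binding site, is much more likely to be tolerated or to reduce the signal modestly.

I also wonder about metabolism, since E. coli converts uracil to UMP and then RNA. That helps retain label through the washes, but CCCP can reduce this trapping by draining cellular energy. Both effects of CCCP lower the counts, so the prediction holds, although inhibition alone would not prove proton coupling.

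I therefore expect induced cells with solvent to give clearly the highest counts. Induced cells with CCCP should fall most of the way to background, perhaps retaining some downhill, carrier-mediated entry. Uninduced cells with solvent should be low, reflecting diffusion, filter retention and any leaky expression, and uninduced cells with CCCP should be similar or slightly lower. The induced-minus-uninduced difference should be large with solvent and mostly disappear with CCCP.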